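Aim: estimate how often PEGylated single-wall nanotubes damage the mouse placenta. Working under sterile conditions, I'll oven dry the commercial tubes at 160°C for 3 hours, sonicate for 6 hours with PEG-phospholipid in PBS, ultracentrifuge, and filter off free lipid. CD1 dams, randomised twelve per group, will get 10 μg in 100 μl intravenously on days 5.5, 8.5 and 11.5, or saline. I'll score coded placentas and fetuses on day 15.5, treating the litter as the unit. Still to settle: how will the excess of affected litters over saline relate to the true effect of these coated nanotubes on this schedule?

From the dam's perspective, each treatment is a brief restraint and a small intravenous bolus, both shared by the controls. The coated tubes then circulate for hours, exchange some lipid for plasma proteins, and collect largely in liver and spleen. The conceptus meets them just after implantation, again as the chorioallantoic placenta forms, and finally when that placenta is perfused. These changes in coating and access are part of the effect being estimated.

Her macrophages could also encounter endotoxin, which would provoke cytokine release within an hour or two and could injure the placenta. Sterility does not exclude it, and 160°C is less reliable for destroying it than 250°C. However, fetal loss generally takes bacterial lipopolysaccharide doses of roughly tenths of a microgram to several micrograms per mouse. That would be about a percent or more of the nanotube mass, or at least a microgram per millilitre of suspension. Such gross contamination is unlikely with baked tubes, clean reagents and sterile handling. An endotoxin assay with a spike recovery control would document this.

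Another concern is whether injury remains visible on day 15.5. Transient inflammation may have resolved, but malformations, growth restriction and substantial placental disorganisation should persist. An embryo killed after implantation generally leaves a resorption site, so it remains countable. Very early loss of a whole litter could resemble failed mating, but this would distort the result only if common, and would show as more empty uteri among treated dams.

The excess of affected litters should therefore be a fair estimate of the lasting damage caused by these coated nanotubes on this schedule, with no substantial bias expected in either direction. Resorptions should be included and pregnancy rates reported. The estimate will be coarse, since each litter represents about eight percentage points, and it describes the added risk per pregnancy rather than per placenta.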